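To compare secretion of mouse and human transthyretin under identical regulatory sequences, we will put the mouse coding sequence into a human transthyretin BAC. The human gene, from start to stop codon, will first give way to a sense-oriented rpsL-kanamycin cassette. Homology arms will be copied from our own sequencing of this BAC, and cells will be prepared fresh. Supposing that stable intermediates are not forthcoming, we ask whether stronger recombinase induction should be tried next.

Most reviewers would ask whether polymorphisms might spoil the arms, but these come from the sequence of the actual clone.

The weaker assumption is that an interim construct can be laid out in any convenient way because it will be dismantled. Making a molecule and keeping it in a growing culture are separate hurdles, and raising the rate of the first does little when the second is the obstacle. Stronger induction would make more of the same sense-oriented intermediate. Continued failure might then be blamed on the recombination system, and the species comparison delayed for nothing.

For this locus the direction is known to matter. Stable BAC intermediates are not recovered with rpsL-kanamycin in the same direction as human transthyretin, and are recovered with it reversed. No mechanism has been established, so the proposal should not present this as a rule for other genes.

I recommend making the reversed cassette the primary design. The forward primer should be the 50 sense-strand bases before the start codon, followed by the reverse complement of the cassette's last 24 bases. The reverse primer should be the reverse complement of the 50 bases after the stop codon, followed by the cassette's first 24, counting from its promoter end. After verifying and retransforming the intermediate, insert the mouse coding sequence in the human gene's original direction.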